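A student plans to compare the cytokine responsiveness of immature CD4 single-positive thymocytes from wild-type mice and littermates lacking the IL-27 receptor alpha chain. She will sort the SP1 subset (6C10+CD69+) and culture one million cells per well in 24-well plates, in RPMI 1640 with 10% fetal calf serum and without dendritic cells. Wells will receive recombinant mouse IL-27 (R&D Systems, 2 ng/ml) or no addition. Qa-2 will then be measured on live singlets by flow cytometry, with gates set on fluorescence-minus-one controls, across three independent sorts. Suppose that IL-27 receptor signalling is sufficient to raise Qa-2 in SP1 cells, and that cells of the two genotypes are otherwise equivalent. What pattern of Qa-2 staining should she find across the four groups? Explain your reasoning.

The signal begins with IL-27 binding a receptor made of IL-27 receptor alpha and gp130. Some cytokine may be consumed or adsorbed to plastic, but serum limits adsorption and the remainder should be active. Knockout cells retain gp130, which cannot respond to IL-27 alone. They occupy separate wells, so no secondary signal can reach them from wild-type cells.

An impurity such as endotoxin could conceivably induce Qa-2 by another route. However, 2 ng/ml of purified cytokine would carry roughly a picogram per millilitre or less, thymocytes respond poorly to endotoxin, and dendritic cells that might relay the signal are absent. An impurity would also act on both genotypes, so the treated knockout wells would reveal it.

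Newly made Qa-2 then travels to the surface. Some remains inside or is shed, but nothing suggests that these losses would erase an increase. Finally, dead cells are left behind at washing and gating. Survival may be modest without added survival factors, yet selection alone would struggle to create a large shift from a population that starts essentially Qa-2 negative. The fluorescence-minus-one gate then places the surviving cells against a common background.

She should find raised Qa-2, in both intensity and percentage positive, only in wild-type cells given IL-27. Untreated wild-type, untreated knockout and treated knockout cells should share a similar low baseline, including any spontaneous gain in culture. This pattern would demonstrate receptor-dependent induction of Qa-2.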